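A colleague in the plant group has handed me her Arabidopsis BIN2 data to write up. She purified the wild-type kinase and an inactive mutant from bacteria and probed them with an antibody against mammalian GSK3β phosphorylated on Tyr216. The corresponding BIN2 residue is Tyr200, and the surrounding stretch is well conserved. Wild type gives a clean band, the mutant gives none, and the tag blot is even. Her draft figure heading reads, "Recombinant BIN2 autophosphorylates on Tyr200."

Would I see anything different if this antibody were binding another phosphotyrosine in BIN2? I would not, because disabling catalysis strips away all the self-added phosphates at once. The alignment makes binding at Tyr200 plausible without excluding binding elsewhere. The same reasoning fails for DYRK1A, whose bacterially expressed Y321F mutant still reacts with the phospho-HIPK2 antibody used to report Tyr321. I do not know whether our GSK3 antibody behaves that way, so I have to check.

The missing sample is Y200F. I will have it grown, induced and purified in parallel with fresh wild type and inactive BIN2. All three go on replicate membranes for the GSK3 antibody, any other promising antibody and general anti-phosphotyrosine, with the tag measuring total protein. I will choose the reagent by how it performs on these lanes. My value for each will be (phospho-signal minus inactive-lane signal) divided by tag signal, omitted wherever the tag is close to background.

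A surviving Y200F band would tell me that the antibody is not specific for this residue. It would not tell me what fraction of the wild-type band is off-site. Changing the activation loop can change phosphorylation throughout the protein, so I will not present the difference as occupancy.

An empty Y200F lane needs a second look. If the general antibody still shows clear autophosphorylation, I have grounds for naming Tyr200 in bacterial BIN2. If that is empty too, the mutant may just be inactive, and I will send wild-type protein for tandem mass spectrometry.

Meanwhile, I am changing the heading to "Recombinant BIN2 autophosphorylates on tyrosine." The legend will identify the antibody, mention equal loading and say that the blot leaves the residue undetermined. Published mapping gets its own sentence and citation. Her experiment still shows that the bacteria made folded, active BIN2.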